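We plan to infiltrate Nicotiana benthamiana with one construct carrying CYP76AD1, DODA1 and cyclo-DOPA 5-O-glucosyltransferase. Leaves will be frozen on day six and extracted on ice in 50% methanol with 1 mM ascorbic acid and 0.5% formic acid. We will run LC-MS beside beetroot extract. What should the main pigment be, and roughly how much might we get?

Oxidation during extraction is the common fear, but your cold solvent with ascorbate already guards against it.

More interesting is that you will name a product whose mass and colour belong to several compounds. That misleads when something uncontrolled chooses among them, since any choice resembles the intended one. With only CYP76AD1 and DODA1, these leaves appear to make mainly gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6. It shares betanin's m/z 551 and absorbance near 538 nm.

Your third enzyme, however, puts glucose at position 5 before the pigment is assembled, and this combination gives essentially no gomphrenin I. Expect betanin, perhaps a few hundred milligrams per kilogram of fresh leaf, though the yield depends on construct, leaf and harvest and needs measuring. Match the main 551 peak to betanin in your beetroot run and report it as usual.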